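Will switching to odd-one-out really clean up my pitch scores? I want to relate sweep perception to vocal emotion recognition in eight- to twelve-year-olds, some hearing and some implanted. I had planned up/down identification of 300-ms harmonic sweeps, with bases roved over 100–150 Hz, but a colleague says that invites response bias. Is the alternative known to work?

**Best answer:** Yes. For these children and sounds, it largely eliminates two biases: labelling shallow sweeps by overall height, which survives roving, and calling steep falls "up", which is commoner with implants. Either could distort your correlation with emotion scores.

Play a standard, then a matching sweep and a reversed one in random order, all covering the same frequencies. Ask which was different.

Take thresholds at d′ = 0.77, where identification with equal rise and fall ranges gives comparable values if you ever need it. For your emotion analysis, make the odd-one-out threshold the predictor.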